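A hasty reader of light-scattering data would dismiss a vaccine antigen that shows no particles after fusion to an assembling peptide. Yet such a fusion can greatly strengthen antibody responses, possibly by assembling weakly in tissue.

Likewise, a maize geneticist may dismiss a candidate fertility-restoring mutation because one fertile descendant lacks it, although that plant may simply carry a new restorer. Both judge by a property that real cases need not have.

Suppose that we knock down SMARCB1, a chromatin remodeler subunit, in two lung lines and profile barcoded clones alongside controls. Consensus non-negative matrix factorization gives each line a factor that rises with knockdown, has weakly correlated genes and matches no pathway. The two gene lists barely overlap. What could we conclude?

Calling these factors residual would make shared genes the admission test, and such tests lose atypical cases wholesale. Coherence corresponds to visible particles, and gene overlap to perfect inheritance. If cells derepress different genes, rejection would understate heterogeneity. That is only a suspicion here, drawn from ARID1A knockdown in pancreatic lines.

Each factor could be an axis of variability, whose high-usage cells differ from one another. Shuffle each gene across cells and refit at the same rank, 30 times. Against those null factors, look for lower similarity among the top 5% of cells, and a stronger correlation between clone usage and within-clone dispersion. Match depth, seek support from chromatin accessibility entropy, and judge replication by these properties, whichever genes contribute.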